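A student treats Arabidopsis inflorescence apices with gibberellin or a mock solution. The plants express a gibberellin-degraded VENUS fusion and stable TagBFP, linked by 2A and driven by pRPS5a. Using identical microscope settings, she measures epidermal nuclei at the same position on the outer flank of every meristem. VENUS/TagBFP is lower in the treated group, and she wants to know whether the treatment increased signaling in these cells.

Question 1: When can this reporter's ratio exaggerate signaling?

Answer: It can when the meristem center is compared with the periphery. The center reads lower even without a degron, so that comparison requires a nondegradable line's baseline.

Question 2: Does that affect her comparison?

Answer: No. She measured the same outer flank position in both groups, so the central drop never enters her data.

Question 3: How should she proceed?

Answer: She should take each plant's median ratio, divide the treated mean by the mock mean, and bootstrap plants. A quotient convincingly below one indicates increased signaling.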